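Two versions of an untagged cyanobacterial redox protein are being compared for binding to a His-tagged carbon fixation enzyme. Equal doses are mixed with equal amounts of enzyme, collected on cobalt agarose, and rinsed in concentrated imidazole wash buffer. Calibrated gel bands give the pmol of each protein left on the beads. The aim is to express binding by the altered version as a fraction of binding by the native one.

Most people would first divide redox protein by enzyme in each lane. To see what that measures, follow the material through the washes.

Let T be enzyme input and f the fraction in a one-to-one complex. Suppose complexes are retained with probability c and free enzyme with probability u. After subtracting redox protein recovered on enzyme-free beads, the partner signal P and enzyme signal E are:

P = Tfc

E = T[fc + (1 − f)u]

When c equals u, P/E equals f, and losses cancel. When c exceeds u, E itself rises with binding. Comparing altered (a) with native (n) gives:

(Pa/Ea) / (Pn/En) = (Pa/Pn) × (En/Ea)

The last factor flatters the weaker binder. If native protein doubles enzyme recovery relative to the altered version, the altered version's score doubles.

Therefore, hold T and handling constant, report Pa/Pn at matched doses, and present E separately. Unequal retention cannot be assumed, so measure enzyme alone, which gives Tu. Divide by E only if it stays at that level across doses, versions and replicates. Since P still contains c, it is a semiquantitative measure that needs confirmation with different capture chemistry.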